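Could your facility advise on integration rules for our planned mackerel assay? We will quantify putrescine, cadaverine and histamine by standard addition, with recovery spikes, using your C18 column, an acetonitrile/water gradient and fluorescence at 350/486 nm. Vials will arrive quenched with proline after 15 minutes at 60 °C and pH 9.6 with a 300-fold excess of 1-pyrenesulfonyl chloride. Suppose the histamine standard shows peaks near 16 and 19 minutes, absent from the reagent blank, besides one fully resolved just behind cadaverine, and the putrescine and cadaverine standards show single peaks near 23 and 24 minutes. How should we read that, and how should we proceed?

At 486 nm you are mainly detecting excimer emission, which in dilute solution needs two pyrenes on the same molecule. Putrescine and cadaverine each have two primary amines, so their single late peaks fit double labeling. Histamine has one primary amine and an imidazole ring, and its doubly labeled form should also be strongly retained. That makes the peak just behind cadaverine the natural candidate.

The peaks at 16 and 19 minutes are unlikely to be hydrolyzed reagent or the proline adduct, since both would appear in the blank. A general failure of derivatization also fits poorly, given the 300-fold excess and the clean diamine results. Could the early peaks carry two pyrenes as well? They show up at a wavelength chosen for excimers, and histamine's ring offers two different nitrogens for the second label. That allows two isomers, though it does not explain a third or predict such different retention, so the structure alone cannot decide the matter.

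The rest is empirical, and the evidence is thin. With this reagent, histamine can give three well separated peaks that share the doubly labeled mass and fluorescence spectrum. Ring tautomerism may be part of the cause. Integrating just one such peak loses signal and makes the answer depend on its share staying constant.

Read all three as probable doubly labeled histamine, and sum their areas in every standard, sample and spike, keeping single peaks for putrescine and cadaverine. To confirm the assignment on our column, send a short dilution series of histamine alone, in which all three should rise with concentration and show excimer emission. If you can obtain masses, each should appear near m/z 640, whereas a missing label would lower that by 264.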